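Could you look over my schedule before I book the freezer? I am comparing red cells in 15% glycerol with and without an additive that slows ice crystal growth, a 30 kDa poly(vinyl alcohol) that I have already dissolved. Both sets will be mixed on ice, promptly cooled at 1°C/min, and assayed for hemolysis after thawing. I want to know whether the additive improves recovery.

Your schedule is fine. Chilled mixing and prompt freezing are a concern with the small molecule β-PMP-Glc, which needs several minutes at room temperature and can otherwise lower survival, possibly because it must first enter cells or interact with their membranes. Your additive is a polymer that acts on ice outside the cells, so there is no uptake to wait for. Mix thoroughly on ice, freeze both sets together, and thaw them identically at 37°C. Read the difference in hemolysis across replicates as the polymer's effect at that concentration.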